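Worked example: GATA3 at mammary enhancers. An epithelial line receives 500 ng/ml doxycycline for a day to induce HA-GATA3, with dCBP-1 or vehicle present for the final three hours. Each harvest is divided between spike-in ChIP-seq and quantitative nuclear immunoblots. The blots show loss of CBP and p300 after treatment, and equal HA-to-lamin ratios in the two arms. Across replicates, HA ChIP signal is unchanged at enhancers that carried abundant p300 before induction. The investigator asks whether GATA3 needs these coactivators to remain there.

Accept the comparison as performed, and report that CBP/p300 is largely dispensable for maintaining GATA3 occupancy at these enhancers over three hours.

A flat result deserves suspicion when treatment has increased the amount of the induced protein, as coactivator degradation sometimes does. Additional molecules can then compensate for poorer binding, and spike-in scaling leaves that compensation in place. Such an experiment must be repeated with doxycycline adjusted in each arm to give equal protein.

Here, however, the HA-to-lamin ratios agree, and they come from the very harvests used for ChIP. There is no surplus GATA3 to conceal a loss, so a dose titration would add nothing. The same blots establish that the degrader worked.

Proceed with the ordinary spike-in-normalised analysis, presenting p300-rich and p300-poor sites separately and showing the blots beside them. A catalytic inhibitor, with its own protein measurement, would provide useful corroboration. Confine the claim to the interval tested, since adding the drug late does not reveal whether GATA3 needed the coactivators to reach these sites initially.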